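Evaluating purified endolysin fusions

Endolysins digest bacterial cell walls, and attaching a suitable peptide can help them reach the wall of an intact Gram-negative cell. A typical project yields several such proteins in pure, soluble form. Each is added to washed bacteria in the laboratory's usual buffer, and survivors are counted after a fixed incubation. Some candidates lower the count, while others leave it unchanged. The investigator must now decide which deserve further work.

Before discarding a candidate, test buffer identity against pH over a time course. A single condition can understate killing by several orders of magnitude. A protein with no effect in salt-free Tris at pH 7.4 may work in HEPES at that pH or in Tris at pH 8.0, and repeating the original assay cannot reveal this. The effect is poorly understood, so determine each construct's preferences directly.

1. **Build the panel.** Suspend washed cells at about 10⁶ CFU/mL in 20 mM Tris and in 20 mM HEPES, using pH 7.4 and 8.0 for both. If material permits, include water, pH 6.0 and pH 9.0, remembering that buffering weakens at the extremes. Measure pH warm, as Tris drops about 0.03 units per degree Celsius.

2. **Match the controls.** For every condition, replace enzyme with the same volume of its storage buffer. Introduce as little salt as possible.

3. **Follow survival.** Incubate at 37°C, then neutralize and plate at 0, 1, 3, 6 and 12 hours. Optical density is an inadequate substitute. Log reduction equals log10(control CFU/treated CFU) at the same buffer, pH and time. Use the detection limit when no colonies grow, and disregard conditions that also kill controls.

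4. **Vary the dose.** Cover a range such as 2.5 to 40 µM in the best condition suited to the intended use. Higher doses sometimes perform worse.

5. **Replicate.** Require three independent cultures to meet a predefined threshold, such as one log. Rank candidates only across identical panels.

6. **Test the application.** Reproduce its salts, soil, temperature, contact time and strains. Success in dilute buffer does not demonstrate efficacy on surfaces or in animals.

Classify recovered candidates as conditionally active. Discard those negative throughout, stating the conditions examined. Where the formulation is already fixed, test in it directly, and let failure exclude the candidate for that use alone.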